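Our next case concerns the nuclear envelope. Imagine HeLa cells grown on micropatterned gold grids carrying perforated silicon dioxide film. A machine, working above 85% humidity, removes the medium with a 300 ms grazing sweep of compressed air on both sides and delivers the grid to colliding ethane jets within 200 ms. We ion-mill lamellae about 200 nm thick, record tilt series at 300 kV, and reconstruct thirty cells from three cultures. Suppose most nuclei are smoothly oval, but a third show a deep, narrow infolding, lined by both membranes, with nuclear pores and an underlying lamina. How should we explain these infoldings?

The implicit comparison is between a frozen cell and the same cell living undisturbed. What separates them is an air sweep, a brief transfer and the ethane jets, so the first question is whether these could fold a nucleus. Smooth nuclei on the same grid are not a perfect control, because taller or more exposed cells might experience greater force.

To explain the observation, however, that force would have to drive both membranes and the lamina deep into chromatin within about half a second. A grazing air stream acts mainly on the medium and cell surface. Damage should appear as torn plasma membranes, stripped cell edges, detachment or broad flattening, none of which readily produces a narrow internal fold. Ethane immobilizes the cell within roughly milliseconds, after which force produces cracks or bent supports. Evaporation could wrinkle nuclei osmotically, but that requires substantial water loss, which is unlikely during such a brief exposure at high humidity.

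The structure itself has a familiar explanation. Two membranes with pores and an underlying lamina constitute a complete nuclear envelope, and such invaginations are common in HeLa cells, including living ones. They can persist from envelope reassembly after mitosis or be shaped by the cytoskeleton. Micropatterns may influence their frequency by setting cell shape, but those folds would still be present before freezing.

Sampling matters more for the number. A 200 nm lamella contains only a few percent of a nucleus, so a smooth profile does not exclude a fold elsewhere.

The infoldings are best explained as genuine, pre-existing nuclear envelope invaginations, known as type II nucleoplasmic reticulum. One third is the frequency in the sampled sections and probably underestimates the proportion of whole nuclei that contain them.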